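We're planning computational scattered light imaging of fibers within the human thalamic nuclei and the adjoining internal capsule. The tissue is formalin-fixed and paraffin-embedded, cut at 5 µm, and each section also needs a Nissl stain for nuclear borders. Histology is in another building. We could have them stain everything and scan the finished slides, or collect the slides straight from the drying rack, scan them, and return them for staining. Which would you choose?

Your two routes differ in what the tissue contains at the moment you measure it. That can matter in any method based on scattering, because the signal is generated at boundaries between materials of unlike refractive index. The same fibers may stand out in one medium and barely register in another.

Slides from the drying rack are full of paraffin, while finished slides have lost it to xylene. Optics alone wouldn't tell you which is better, but in practice the wax helps, probably by raising the contrast around fibers. Dewaxing reduces gray matter orientations to noise, and staining retrieves only a portion. The internal capsule would look fine either way, so on finished slides you could easily take gaps in the thalamic map for regions with few aligned fibers.

Make the extra trip and scan in paraffin, which gives strong signal and orientations in both gray and white matter. Ask histology to dry the slides below the wax's melting point and do nothing further. Clean the bare glass, and find the exposure afresh, because one suited to stained slides may saturate. Keep it unchanged around the full rotation. As the stages have had little direct comparison, look for coherent thalamic directions that repeat in adjacent sections before sending anything back. After staining, rescan the same sections for the borders, check that the capsule's orientations agree, and take your thalamic measurements from the first scan.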